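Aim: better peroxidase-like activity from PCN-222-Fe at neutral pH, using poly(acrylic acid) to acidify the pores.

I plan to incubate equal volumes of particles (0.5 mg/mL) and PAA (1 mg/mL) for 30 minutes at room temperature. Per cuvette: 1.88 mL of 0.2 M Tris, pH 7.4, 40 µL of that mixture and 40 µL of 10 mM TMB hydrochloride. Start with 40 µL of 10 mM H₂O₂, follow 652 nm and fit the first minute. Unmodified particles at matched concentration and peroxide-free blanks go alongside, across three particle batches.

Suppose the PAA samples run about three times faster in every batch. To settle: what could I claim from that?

Each 2 mL cuvette contains 5 µg/mL particles and 10 µg/mL PAA, or roughly 0.14 mM carboxyl groups. Against roughly 30 mM unprotonated Tris, even wholly unbound PAA would lower the pH by only about 0.002, whereas tripling the rate would plausibly take several tenths. Bulk acidification can be dismissed.

Free PAA might also bind TMB or stabilise its cationic blue product. However, TMB is essentially neutral at pH 7.4, and roughly 0.15 M protonated Tris outnumbers the carboxylates a thousandfold, weakening product binding. Some contribution is possible, but a threefold effect is less likely.

Depletion is also minor. An absorbance rise of 0.1 represents roughly 2.6 µM product, against 200 µM of each substrate, so a linear first minute gives a fair initial rate.

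The supportable claim is that PAA treatment roughly triples the apparent peroxidase-like activity towards TMB at an unchanged bulk pH of 7.4. That is consistent with pore acidification: PAA's original protons will quickly pass to the buffer, but its confined negative charge can sustain local proton enrichment. Establishing that mechanism would additionally require showing that washed particles retain the gain and measuring their local pH.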